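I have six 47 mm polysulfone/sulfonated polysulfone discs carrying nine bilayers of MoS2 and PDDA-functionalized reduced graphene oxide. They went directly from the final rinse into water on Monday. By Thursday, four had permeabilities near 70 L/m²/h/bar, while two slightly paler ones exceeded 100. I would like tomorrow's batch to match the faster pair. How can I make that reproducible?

Pale discs with high flux can arise when some coating lifts off in storage and water passes through exposed support. Electrostatic attraction does not always secure a film that has never been dried, so your fastest discs may be damaged.

Inspect their jars for brown film, then compare steady-state polyethylene glycol rejection across all six. Bare patches and poor rejection would point to peeling.

Tomorrow, give the discs 10 minutes at 60 °C after the last rinse, and immerse them only afterward. This probably improves contact between film and support. Avoid drying them through, which collapses support pores. With your nanosheet polycation, budget for permeability roughly a fifth below that of an intact wet disc.

The recipe's effect on adhesion has only been judged by eye, so soak an undried disc alongside for comparison. Also measure volume/(area × time × pressure) on coated and bare discs, both heated and unheated. Any extra loss in the coated discs suggests restacking. Aim for rejection that holds through storage, using the gentlest drying that prevents peeling.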